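A yeast grower would naturally assume that buffer only steadies pH. Yet at neutral pH, even moderately strong citrate-phosphate makes cultures wait a long time before growing. The reason is unknown, but the pattern is general: a plentiful background substance has effects beyond its assigned job.

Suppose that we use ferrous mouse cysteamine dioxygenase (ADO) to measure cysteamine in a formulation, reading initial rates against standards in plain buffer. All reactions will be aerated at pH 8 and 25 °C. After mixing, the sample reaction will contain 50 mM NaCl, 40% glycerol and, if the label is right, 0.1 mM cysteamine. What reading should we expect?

| Role | Yeast culture | Enzyme assay |
|---|---|---|
| Background substance | Buffer | Glycerol |
| Process affected | Growth | Cysteamine oxidation |
| Direction | Delayed | Accelerated |

The last row cannot be deduced from yeast. It is a fact about mouse ADO, and means that a correct formulation will read near 0.5 mM and be rejected.

Glycerol raises this enzyme's kcat/KM about fivefold at 40% and sevenfold at 55%, apparently by helping both ends of cysteamine bind the iron. The grower cuts back the buffer, but here the effect is useful sensitivity, provided that the standards share it. Make them with 500 µL of 80% glycerol per mL, less any supplied by the enzyme stock. Don't imitate the sample's thickness with sucrose or PEG-200, which inhibit. Match the glycerol itself in samples, standards and blanks.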